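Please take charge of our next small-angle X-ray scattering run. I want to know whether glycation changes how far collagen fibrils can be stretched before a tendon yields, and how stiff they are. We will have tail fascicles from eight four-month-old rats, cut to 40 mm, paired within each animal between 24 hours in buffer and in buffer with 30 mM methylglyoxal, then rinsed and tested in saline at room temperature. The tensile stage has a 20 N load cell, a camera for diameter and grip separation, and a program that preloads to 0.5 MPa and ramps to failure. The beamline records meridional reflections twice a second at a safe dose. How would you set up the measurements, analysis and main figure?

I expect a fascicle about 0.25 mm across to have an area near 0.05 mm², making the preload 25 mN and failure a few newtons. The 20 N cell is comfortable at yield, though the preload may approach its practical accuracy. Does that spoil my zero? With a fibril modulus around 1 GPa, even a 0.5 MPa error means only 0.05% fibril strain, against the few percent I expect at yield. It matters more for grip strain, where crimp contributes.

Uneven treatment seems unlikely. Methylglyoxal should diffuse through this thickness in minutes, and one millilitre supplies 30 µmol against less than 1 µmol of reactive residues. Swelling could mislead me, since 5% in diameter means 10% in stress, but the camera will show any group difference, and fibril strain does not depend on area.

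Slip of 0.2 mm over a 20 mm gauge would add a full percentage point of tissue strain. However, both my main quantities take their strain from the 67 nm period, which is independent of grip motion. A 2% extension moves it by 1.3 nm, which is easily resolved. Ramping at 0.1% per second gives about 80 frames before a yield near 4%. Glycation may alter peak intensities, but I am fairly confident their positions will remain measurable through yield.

That leaves the question of whether the peaks start in the same place in both groups. Extension is an endpoint minus a baseline, and a treatment could change either. Which way the baseline moves, and how far, is something only measurement on treated tendon could teach, and the experimental evidence so far is thin. Strong methylglyoxal exposure tends to shorten the period by one or two nanometres. That could nearly double yield strain even if the fibrils yield at an unchanged spacing, and comparing the preload patterns will reveal whether it has happened here.

I will run the existing program at that rate on about three fascicles per treatment per rat, defining yield by a fixed offset. From the eight paired differences, I will estimate the changes in starting period and yield period separately, with confidence intervals. The main figure will show stress against absolute period, marking preload and yield, with its steepest slope giving apparent stiffness. If the baselines differ, percentage strain becomes secondary, and I will state how much of any extra extension merely recovers the shortening.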